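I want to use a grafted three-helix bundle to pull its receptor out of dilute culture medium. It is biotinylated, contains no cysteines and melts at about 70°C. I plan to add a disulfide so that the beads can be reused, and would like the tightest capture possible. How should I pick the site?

**Best answer:** Scrambling is the usual fear, but with no other cysteines your pair has no competing partner within the chain.

Be careful about treating a good fold as proof of a good binding surface. A test of an undemanding stage can be passed while the demanding one fails. An inhibitor can leave cytomegalovirus attachment normal on ice yet reduce it at body temperature, possibly because the cold assay sees only initial tethering.

Your melt is similarly undemanding, since slightly splayed helices can pass it. You could overrate the parent, dismiss remote sites as irrelevant to binding, and lose your best capture reagent.

A scaffold-only bridge far from the motif can give over tenfold tighter binding and beat adjacent bridges, probably by shifting the helices. Evidence is sparse, so compare three sites: across the far ends of the motif-bearing helices, near the graft junctions, and from the motif to the third helix. Preserve receptor contacts and remove dimers. Assume that none is neutral, titrate each beside the parent, and choose by KD and off-rate.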